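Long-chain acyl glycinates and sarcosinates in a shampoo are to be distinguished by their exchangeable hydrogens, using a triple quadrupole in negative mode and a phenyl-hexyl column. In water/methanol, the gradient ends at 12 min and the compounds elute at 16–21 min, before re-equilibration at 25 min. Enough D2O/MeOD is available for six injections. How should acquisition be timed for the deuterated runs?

Any timetable here must bridge two solvent systems, for analytes eluting after the gradient has levelled off. Times transfer least reliably in that region. A steep gradient probably obscures solvent differences that become visible without it, although no mechanism is established.

These analytes also combine a polar head with a long apolar tail. On a Kinetex C18 EVO column, such surfactants can emerge up to about 10 min earlier in D2O/MeOD, compressed into sharper peaks near the gradient's end. Whether a phenyl-hexyl phase behaves alike must be tested. If it does, transitions timed from the ordinary run would miss them, leaving no full scan to search afterwards.

For the first injection, use a standard of each class and monitor from 10 min, two minutes before the gradient ends, through to 25 min. Keep the cycle short enough to define narrow peaks. Set sarcosinate precursors at their normal m/z and glycinate precursors 1.006 higher, and allow for deuterium in the fragments. Look first at 12–15 min, and compare the times with those in ordinary eluent. Run the shampoo with the same wide window, narrowing it only once the homologues have been found.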